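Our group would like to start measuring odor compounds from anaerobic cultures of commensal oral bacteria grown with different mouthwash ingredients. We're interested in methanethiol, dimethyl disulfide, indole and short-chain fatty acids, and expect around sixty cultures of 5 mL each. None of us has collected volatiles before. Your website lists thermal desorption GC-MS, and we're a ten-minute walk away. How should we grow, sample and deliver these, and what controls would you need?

Grow the cultures in sealed headspace vials, collect the volatiles onto sorbent tubes in your lab, and walk the tubes over. Let's pilot six cultures first to settle volumes and tube choice.

1. Grow each 5 mL culture in a 20 mL vial, crimped anaerobically with a PTFE-faced butyl septum. Standardize inoculum and time, such as 24 hours at 37 °C, and ensure the medium supplies methionine and tryptophan, the odor precursors.

2. Sweep the headspace with nitrogen at 20 mL/min for five minutes onto a conditioned, inert-coated multibed tube suited to sulfur compounds. Keep needles above the liquid and follow your usual biosafety precautions.

3. Cap the tubes and bring them for prebooked, same-day analysis, because methanethiol readily oxidizes to dimethyl disulfide. Plan randomized batches of about twelve cultures.

4. Record pH and optical density to distinguish less odor from less growth. Then freeze 1 mL of filtered supernatant for a separate liquid assay, since fatty acids barely enter the headspace at neutral pH. This also backs up indole.

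We'd need untreated cultures, vehicle controls, sterile medium with and without each ingredient, and a nitrogen blank and travel blank per batch. Use at least three independent cultures per condition.

Steel-cored sorptive probes may look easier than tubes, but can miss methanethiol and may inflate the disulfide. This varies between labs, so whichever sampler you use, include sterile medium spiked with methanethiol alone in the pilot to check for loss and conversion.

Please send the strain and ingredient lists first, as ethanol and essential oils can overload the analysis.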